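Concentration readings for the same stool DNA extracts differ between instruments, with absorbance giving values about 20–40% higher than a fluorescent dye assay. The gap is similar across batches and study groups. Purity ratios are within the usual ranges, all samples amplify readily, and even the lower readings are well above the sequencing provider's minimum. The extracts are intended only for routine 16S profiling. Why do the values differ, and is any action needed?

No action is needed. A gap of 20 to 40% is normal for stool extracts, and yours are ready for 16S sequencing.

The two methods measure different things. Absorbance at 260 nm counts everything that absorbs there, including RNA, single-stranded DNA and free nucleotides, whereas the dye responds almost entirely to double-stranded DNA. Residual RNA is probably the main contributor, and it can be present while purity ratios look normal. Because the gap is similar across batches and groups, and everything amplifies, there is no reason to suspect it will bias your comparisons.

For the submission, I would do the following:

1. Use the fluorescence values for every sample, since they better reflect the double-stranded DNA present, and name the method on the form.
2. Dilute an aliquot to the provider's requested concentration, commonly 5 to 20 ng/µL, in 10 mM Tris at pH 8 to 8.5. Skip this if they normalize samples themselves.
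3. Send your extraction blanks along undiluted, and keep the remaining stocks frozen in case any sample needs repeating.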